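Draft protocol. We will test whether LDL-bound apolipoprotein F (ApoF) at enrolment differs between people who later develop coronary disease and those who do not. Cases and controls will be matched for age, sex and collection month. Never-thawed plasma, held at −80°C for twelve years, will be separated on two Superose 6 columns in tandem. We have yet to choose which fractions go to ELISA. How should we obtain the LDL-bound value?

Comments. Freeze-thaw damage is the customary objection, and it does not apply to aliquots that have never been thawed.

The length of the wait matters more. Slow processes, negligible over days, can eventually replace most of a starting material with its products. Even a sturdy trifluoromethyl group can occasionally turn into an acid during weeks of crystallisation, leaving a chemist with crystals of a different compound.

Here the slow process is release of ApoF from LDL, which continues at −80°C. LDL fractions alone would read near zero in everyone and could conceal a link with disease. Recovery depends on two particular facts: the released protein elutes at about 96 kDa, and the 470 kDa HDL-associated pool appears stable. The new peak can therefore be credited to LDL, though the supporting evidence is limited.

1. Filter the plasma at 0.45 µm, load 250–500 µL, and collect 1 mL fractions.
2. Locate LDL by cholesterol and the 96 kDa region with size standards.
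3. Assay every fraction from before LDL until past albumin, and split the three peaks at their valleys.
4. Total each peak, and confirm that losses against unfractionated plasma are under about 10%.
5. Add only the LDL and 96 kDa amounts, divide by the volume loaded, and report this as reconstructed LDL-bound ApoF.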